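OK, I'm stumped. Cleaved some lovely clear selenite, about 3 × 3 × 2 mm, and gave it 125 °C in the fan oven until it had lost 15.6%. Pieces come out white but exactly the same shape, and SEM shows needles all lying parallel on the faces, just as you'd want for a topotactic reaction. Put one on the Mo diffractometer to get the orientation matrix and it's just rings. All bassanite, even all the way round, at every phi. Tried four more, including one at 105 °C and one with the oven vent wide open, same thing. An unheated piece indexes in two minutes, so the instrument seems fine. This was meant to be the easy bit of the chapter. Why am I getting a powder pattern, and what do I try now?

Your pieces are probably too thick. Water escapes from the surface, leaving aligned needles, but trapped inside it probably dissolves gypsum and precipitates randomly oriented bassanite, whatever the vent setting. SEM sees the skin, while the X-rays mostly see the core.

1. Split a heated piece and check by SEM for a jumbled interior. Diffract a surface shaving too, where arcs or spots would confirm alignment.
2. Cleave flakes 20 to 50 µm thick (the thickness limit is uncertain), index one, and heat it on its mount at 100 to 110 °C, preserving the parent orientation.
3. Stop partway, so that both lattices appear together. Expect arcs, which may defeat automatic indexing.

If thin flakes still give rings, grind fresh gypsum below 35 µm, heat for an hour at 130 °C and try electron diffraction, working quickly because the beam dehydrates bassanite. Single-crystal spots from porous grains support topotaxy. Alternatively, dehydrate flakes under vacuum at 60 to 80 °C (room air converts any soluble anhydrite to bassanite).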